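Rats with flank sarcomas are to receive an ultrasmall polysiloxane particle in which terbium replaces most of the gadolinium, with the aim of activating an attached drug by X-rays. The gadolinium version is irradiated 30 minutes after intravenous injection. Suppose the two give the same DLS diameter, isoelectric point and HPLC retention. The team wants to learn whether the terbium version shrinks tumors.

**1. The usual choice is to keep the 30 minutes. What is wrong with that?**

Those measurements do not establish equal kinetics. In tumor-bearing mice, bismuth-exchanged polysiloxane can match its parent on all three yet circulate longer and remain in tumor for a day, while the parent leaves within hours. For terbium in rats, treat the timing as unknown.

**2. What is an economical first measurement?**

Give about three rats each formulation at equal mass doses. Measure blood metal by ICP-MS just after injection and at 1, 4 and 24 hours. Express it as a fraction of injected metal so that the curves are comparable.

**3. How does that lead to a schedule?**

Matching curves justify keeping 30 minutes once tumor uptake at that time is confirmed. Differing curves call for mapping tumor and neighboring tissue, since heavy elements amplify dose in both. Budget for that mapping, and use it to irradiate at the tumor peak for a short-lived particle, or after blood clearance for a retained one, starting at 24 hours.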